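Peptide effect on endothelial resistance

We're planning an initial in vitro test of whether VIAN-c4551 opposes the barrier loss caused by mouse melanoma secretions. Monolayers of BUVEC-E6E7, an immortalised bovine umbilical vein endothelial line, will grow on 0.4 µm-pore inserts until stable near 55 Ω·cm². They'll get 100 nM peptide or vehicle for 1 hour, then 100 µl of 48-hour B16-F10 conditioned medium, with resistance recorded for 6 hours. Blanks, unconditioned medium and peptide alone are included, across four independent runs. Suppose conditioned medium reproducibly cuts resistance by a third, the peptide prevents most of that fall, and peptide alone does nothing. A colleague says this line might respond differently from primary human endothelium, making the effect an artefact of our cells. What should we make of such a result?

I first want to know whether the fall is large enough to measure. A third of 55 Ω·cm² is about 18, or roughly 55 Ω on a 0.33 cm² insert. Handling might shift readings by around 10 Ω, and the unconditioned medium control shares that disturbance.

Could the peptide run out? Adding 100 µl dilutes it perhaps twofold at worst, leaving about 50 nM against tumour permeability factors probably at or below a nanomolar. Receptor binding should consume little, an hour allows it to act first, and degradation over six hours would weaken protection without creating it.

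Then I come to the cells. Species and immortalisation can change receptor levels and potency, but an artefact would require protection through machinery that ordinary endothelium lacks. Junctional and permeability signalling is well conserved in mammals, and these monolayers respond to the challenge. Peptide alone does nothing, so independent tightening isn't masking the fall.

I would take the result as good initial evidence that VIAN-c4551 opposes the barrier loss caused by melanoma secretions in this model. My colleague's point limits how far I can extrapolate but gives no particular reason to suspect an artefact. I'd run it as planned and use primary human cells as a follow-up.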